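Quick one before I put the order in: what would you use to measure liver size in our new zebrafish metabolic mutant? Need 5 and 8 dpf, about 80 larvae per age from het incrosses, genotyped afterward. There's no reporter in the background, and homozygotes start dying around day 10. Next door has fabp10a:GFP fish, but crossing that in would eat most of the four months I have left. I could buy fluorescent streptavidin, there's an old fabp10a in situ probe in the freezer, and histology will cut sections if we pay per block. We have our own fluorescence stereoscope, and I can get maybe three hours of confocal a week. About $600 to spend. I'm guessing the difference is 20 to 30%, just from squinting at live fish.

Buy the streptavidin, conjugated to Cy3 or a similar red dye. The liver is rich in endogenous biotin, so it stains in whole larvae without a reporter, and you can measure it on your stereoscope. One vial should fit your budget.

1. Fix overnight in 4% PFA at 4°C, dehydrate into methanol and store at −20°C. Keep feeding and collection times consistent, since nutrition changes liver size by 8 dpf.
2. Rehydrate, bleach in 3% hydrogen peroxide with 0.5% KOH until the pigment clears, and wash in PBS with 0.5% Triton.
3. Block for an hour in 2% BSA, avoiding milk because it contains biotin. Stain overnight at 4°C, starting at 1:500 from a 1 mg/mL stock, then wash for several hours and clear in 80% glycerol.
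4. Photograph each larva left side up, with the eyes superimposed, then transfer it to a numbered PCR well. Use a short amplicon, as fixed DNA amplifies less well.
5. Outline the livers before genotyping and compare areas with body length as a covariate, since sick mutants may simply be smaller.

Eighty larvae should give about 20 homozygotes, enough to detect a 20% area difference if the standard deviation is around 20% or less.

Pilot a dozen per age, including suspected mutants, all the way through PCR. Staining depends on the state of the hepatocytes, so mutant livers might stain at 5 dpf yet fade by 8, looking falsely small or absent. Check at both ages that the stain fills the liver you see in brightfield, and record unstained larvae rather than dropping them or scoring zero. If whole livers stain in every group, use streptavidin throughout. Gut and yolk also stain, so trace by hand. Use your confocal hours on about eight larvae per group to check that volume agrees with area.

If the boundary is ambiguous or mutants lose staining, fall back on the fabp10a in situ for all genotypes, checking the old probe on a gel first. It is more specific, but takes three days and penetrates less well at 8 dpf. Sick hepatocytes can lose fabp10a too, so measure sections if both labels fade. Otherwise, I'd only pay for sections afterward, to see whether cell size or vacuolation explains the difference.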